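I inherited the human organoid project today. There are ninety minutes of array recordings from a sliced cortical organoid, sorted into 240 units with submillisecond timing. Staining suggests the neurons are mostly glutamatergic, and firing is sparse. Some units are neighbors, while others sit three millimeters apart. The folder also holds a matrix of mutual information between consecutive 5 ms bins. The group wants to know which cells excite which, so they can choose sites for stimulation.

Three millimeters of immature axon could mean delays spanning several bins, while neighbors may interact within one. That matters because I need a trustworthy correlation sign for every pair. The existing matrix scores predicted silence as well as predicted firing, so even glutamatergic cells can fill its upper tail with anticorrelated, largely unconnected pairs. Transfer entropy would do likewise. Dropping those pairs is probably my biggest gain, possibly severalfold, but at the wrong lag I would drop real synapses too.

I'll therefore rebin at about 1 ms, binarize, scan lags, and locate each pair's cross-correlation peak. There I'll recompute the information and count bins with both cells firing (n11), neither (n00), source only (n10) and target only (n01). The score takes the sign of n11·n00 − n10·n01.

Next I'll plot unsigned scores against correlation and record how much of the tail is negative. If hardly any is, filtering won't buy much. Only positive pairs go forward. I won't call the rest inhibitory, since missing excitation can look the same.

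The smaller refinements follow. I'll raise the scores to whichever power leaves them least skewed. Each pair's background is its source's mean outgoing score times its target's mean incoming score, leaving that pair out. I'll regress on background and divide each residual by sqrt(max(v, median v)), with v the source's outgoing residual standard deviation times the target's incoming one.

Lag scanning hasn't been tested together with these corrections, whose own support comes from a narrow family of models. I need to simulate organoid-like activity with known wiring, vary widths, lags and cutoffs, and count connections at 80% precision after every stage. I'll measure recovery against synapses whose target ever fired in the source's bin or the next, extending that window for scanned delays. The group will get candidates for active excitatory connections, which stimulation can then test.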